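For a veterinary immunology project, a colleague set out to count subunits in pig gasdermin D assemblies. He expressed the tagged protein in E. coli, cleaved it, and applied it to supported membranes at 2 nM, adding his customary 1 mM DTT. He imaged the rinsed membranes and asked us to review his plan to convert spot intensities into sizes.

Sizing is premature. Millimolar reductant can keep nanomolar mouse gasdermin D from staying on membranes, and intensities cannot reveal what was rinsed away. Evidence varies among labs and may not extend to pig protein, so he should compare spots per area with and without DTT, using buffer-exchanged stocks. If DTT costs him spots, he should drop it before sizing. His cysteines may also be S-acylated already, despite bacterial expression. He can find out by N-ethylmaleimide blocking, hydroxylamine cleavage, thiol capture and immunoblotting, with a control lacking hydroxylamine.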